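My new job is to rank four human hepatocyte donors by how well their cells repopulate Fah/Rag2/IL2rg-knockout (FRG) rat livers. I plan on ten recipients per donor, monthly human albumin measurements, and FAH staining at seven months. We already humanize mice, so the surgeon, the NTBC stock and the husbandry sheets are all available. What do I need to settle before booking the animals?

My default would be our mouse routine of stopping NTBC and restoring it after weight loss. But even a 10% trigger would leave only about three rats per donor at five months.

Instead, I'll give retrorsine, 30 mg/kg intraperitoneally, two weeks before infusing 2.5 million cells intraportally. Starting a week before surgery, the drinking water will alternate between 0.2 mg/L NTBC for seven days and 5 mg/L for four. Most recipients survive five months that way, and successful grafts reach around 30% by seven. I can't say how much each ingredient contributes.

Why does waiting for weight loss go wrong? Rats off NTBC develop liver failure fast, so rescue may simply arrive too late. Weight also seems out of step with ALT and AST in moribund animals, though that hasn't been quantified.

The regimen is established in only one line, so I'll first cycle a few untransplanted rats for two months, with daily weights, enzymes after each phase and humane rescue criteria. If they develop injury without needing early rescue, all four donor groups get this schedule.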